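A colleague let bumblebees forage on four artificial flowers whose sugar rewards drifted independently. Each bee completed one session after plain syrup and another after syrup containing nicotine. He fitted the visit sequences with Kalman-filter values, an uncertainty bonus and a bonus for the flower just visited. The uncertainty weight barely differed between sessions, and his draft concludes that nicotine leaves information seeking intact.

The conclusion is premature, because the model allows habit to last only one visit. A bee returning to flowers from several visits ago will appear to dislike uncertainty. If nicotine reduces both that habit and exploration, the two changes can cancel in the estimate.

He should refit with a fading record of all visits. Start H at zero each session, and after each landing update every flower by H_i ← H_i + α(1[i visited] − H_i). Predict the next landing with P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is the Kalman value. Crucially, nicotine must be allowed to shift both the habit weight ρ and logit α, as well as β and the exploration weight φ, in a hierarchical fit.

For U, he should try the number of different flowers visited since flower i, which may match or beat Kalman uncertainty. Cross-validation within each condition can compare all four model combinations.

The null may survive, since masking is only tentatively documented. Before interpreting φ, he should verify that simulated changes in habit alone do not move it.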